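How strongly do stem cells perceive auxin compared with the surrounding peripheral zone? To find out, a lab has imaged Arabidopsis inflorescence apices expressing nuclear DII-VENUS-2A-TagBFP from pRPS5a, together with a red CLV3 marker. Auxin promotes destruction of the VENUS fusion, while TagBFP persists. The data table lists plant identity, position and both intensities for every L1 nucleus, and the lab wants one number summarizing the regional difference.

Model each nucleus's VENUS/TagBFP ratio as R = k·B·D. Here k is a plant-wide scale, D is the share of sensor that escapes auxin-dependent destruction, and B is the spatial pattern the reporter would show anyway.

Dividing center (c) by periphery (p) within a plant removes k:

Rc/Rp = (Bc/Bp)·(Dc/Dp).

The lab wants Dc/Dp, but the obvious comparison delivers this product. For pRPS5a-driven VENUS-2A-TagBFP, Bc/Bp is below one, for reasons still unknown. Uniform auxin perception would therefore look like a stem-cell maximum.

Separating the factors requires a line in which D = 1. Grow a degron-free version with identical promoter, linker, fluorophores and nuclear targeting, and acquire it with the same settings. Its center/periphery ratio measures Bc/Bp. Averaging over plants in each line gives:

Q = mean sensor (Rc/Rp) / mean control (Rc/Rp).

Q estimates Dc/Dp, provided B multiplies both lines equally, which is a reasonable but unvalidated assumption. Resample whole plants from both lines for a confidence interval, and infer greater central perception only when Q lies convincingly below one.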